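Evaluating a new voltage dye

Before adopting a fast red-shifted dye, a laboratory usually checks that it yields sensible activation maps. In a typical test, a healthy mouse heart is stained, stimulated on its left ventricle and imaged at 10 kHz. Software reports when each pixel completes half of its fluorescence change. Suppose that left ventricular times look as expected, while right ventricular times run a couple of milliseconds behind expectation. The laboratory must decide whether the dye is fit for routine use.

Judge the waveforms before judging the dye. The thin right wall probably transmits septal fluorescence, often adding a slow climb after the sharp upstroke. The taller signal reaches its midpoint roughly 2 ms late, so the entire lag may be spurious. Locate such traces, then time all pixels by their maximum Savitzky–Golay derivative, using the shortest stable window and confirming that it selects the early rise. Expect about half the bias to persist. These sizes are only loosely established and may change with the dye, so check each ventricle against simultaneous unipolar electrograms.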